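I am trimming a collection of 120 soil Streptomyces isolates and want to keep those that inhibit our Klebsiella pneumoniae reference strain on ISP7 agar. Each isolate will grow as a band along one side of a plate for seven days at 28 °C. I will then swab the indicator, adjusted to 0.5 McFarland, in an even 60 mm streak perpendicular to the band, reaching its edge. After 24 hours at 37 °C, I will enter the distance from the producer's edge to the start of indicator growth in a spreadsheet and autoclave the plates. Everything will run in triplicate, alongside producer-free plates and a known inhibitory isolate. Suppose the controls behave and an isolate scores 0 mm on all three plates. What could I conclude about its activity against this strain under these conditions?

A score of 0 mm tells you that something grew at the producer's edge. With the controls behaving, you can trust that Klebsiella grows on ISP7 and that the assay can reveal inhibition. Three matching plates make a stray heavy swab unlikely, and Klebsiella is nonmotile, so it will not have swum back across a cleared gap. Other media might induce other antibiotics, but you are deliberately selecting for activity on this one.

What was happening along the rest of the 60 mm? Your measurement stops at the first growth, which works if inhibition always produces a clean gap beginning at the band. A partly inhibited streak could instead reach the band as a thin film or scattered resistant colonies. It is also possible to get a patch of growth beside the producer with a clear stretch beyond it. Over seven days, Streptomyces changes the nearby pH and nutrients and secretes enzymes, so conditions at its edge could protect the indicator from a compound that remains active farther out.

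Each of those plates would be entered as 0 mm, just like one with dense growth from end to end. Replicates would repeat the pattern, and a positive control that makes an ordinary gap would not warn you of it. Once the plates were autoclaved, nothing in the spreadsheet could distinguish these cases, and you might discard an isolate that had visibly inhibited your strain. I expect most zeros to be true negatives, with thinning the likelier exception, but the number cannot tell you which ones.

From the zeros alone, you could conclude only that there was no fully clear zone adjoining the producer at 24 hours. Keep the assay, but before autoclaving, photograph each whole streak beside a producer-free control and note any thinning or gaps. Hold on to isolates that show either reproducibly. Where growth matches the control along its full length, record no detectable inhibition under these conditions and drop the isolate.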